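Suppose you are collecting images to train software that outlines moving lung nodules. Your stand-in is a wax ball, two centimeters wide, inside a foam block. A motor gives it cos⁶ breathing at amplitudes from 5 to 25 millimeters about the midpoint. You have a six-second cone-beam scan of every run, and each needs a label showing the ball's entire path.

Build those labels from the programmed motion, checking their volume against πd³/6 + πd²A/2 for diameter d and amplitude A. Why not just trace the images? Through ten millimeters, that should work. By fifteen, though, the traceable region has abruptly shrunk to about 1.2 ball volumes, and there it stays. You would omit sixty percent of the path or more, because too few projections see the ball away from exhale. That switch is established for only one size and setup, so find yours by comparing against 4DCT across your amplitudes.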